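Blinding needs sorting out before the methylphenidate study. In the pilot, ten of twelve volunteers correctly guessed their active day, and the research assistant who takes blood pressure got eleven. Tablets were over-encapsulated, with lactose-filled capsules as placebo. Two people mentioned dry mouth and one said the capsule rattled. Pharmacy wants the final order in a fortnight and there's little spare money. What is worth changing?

I'd fix the capsules and separate the blood pressure job from the testing, since both are cheap. Ask pharmacy to backfill the active capsules with lactose so the tablet cannot move, and to match the placebo for weight, using identical opaque shells. If backfilling is awkward, put a similarly sized placebo tablet inside the placebo capsule. Get a few samples this week and have colleagues shake and compare them before you order.

Your assistant is probably reading the condition from pulse and blood pressure. Have someone who does no testing or scoring take those readings and collect side effects, with clear thresholds for calling the clinician. Keep the display out of the volunteer's sight and use the same neutral script each day, because the assistant may have been cueing them. If you have no second person, use a monitor with memory and a covered display, with the clinician checking readings promptly.

Expect some correct guessing to remain, because people can feel methylphenidate and a crossover lets them compare days. The rattle and dry mouth explain at most three of your ten, so ask the pilot volunteers now what tipped them off. If it was mostly alertness or a racing heart, better capsules will only help a little. A lower dose may reduce that, but risks losing your effect. An active placebo such as caffeine has its own cognitive effects and needs an ethics amendment, so I'd only consider it if your main outcome is subjective. A parallel design removes the comparison between days but needs many more people.

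In the main study, collect a guess, a confidence rating and a reason from both volunteer and tester after each session, along with the same symptom checklist. Preregister a sensitivity analysis using those guesses, keeping correct guessers in the main analysis, and have the analyst work with coded conditions. Report the guess rates whatever they turn out to be.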